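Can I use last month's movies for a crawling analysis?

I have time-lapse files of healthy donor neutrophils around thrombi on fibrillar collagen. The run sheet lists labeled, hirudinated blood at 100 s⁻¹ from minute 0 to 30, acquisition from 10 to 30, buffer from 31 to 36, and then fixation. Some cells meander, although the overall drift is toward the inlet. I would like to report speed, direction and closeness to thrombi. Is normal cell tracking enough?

Yes, go ahead and track them. The thing to check in a protocol like yours is when the buffer arrives. If it arrives before or during the movie, the thrombi lose their platelet supply, and normal neutrophils can become sluggish and directionless. Halting the pump has a similar effect. Your rinse began after the last frame, so it cannot have altered these tracks.

Use the speed distribution and a look at the trajectories to set rolling cells aside. Report crawling speed and step angles relative to flow for the remainder. Keep the meandering cells in, since wandering is common even when the population moves upstream.

For closeness, take the distance from the middle of each cell to the nearest thrombus boundary, updating your masks as the thrombi enlarge. For every real track, simulate a random one of the same length and speed, beginning at a random spot in that field. Compare real and simulated distances donor by donor. An occasional healthy donor may show no clear proximity, which alone is no reason to discard the run.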